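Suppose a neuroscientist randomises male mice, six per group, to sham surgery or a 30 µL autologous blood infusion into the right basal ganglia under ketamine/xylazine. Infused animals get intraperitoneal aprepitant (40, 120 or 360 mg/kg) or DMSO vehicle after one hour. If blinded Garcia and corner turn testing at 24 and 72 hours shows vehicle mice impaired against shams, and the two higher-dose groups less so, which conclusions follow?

Blood infused into the right basal ganglia forms a haematoma that injures motor pathways on one side, followed by oedema and inflammation over several days. The Garcia score measures sensorimotor function, including limb symmetry, while the corner test detects a bias towards turning to the lesioned side. Aprepitant blocks the NK1 receptor for substance P.

Since shams apparently receive no DMSO, the solvent could in principle contribute to the vehicle group's deficit. However, any sluggishness from an ordinary vehicle dose should fade within hours, well before testing at 24 and 72 hours, and a systemic solvent would not make mice turn preferentially right. The aprepitant groups also receive the vehicle, so it does not explain their advantage.

It follows that the haemorrhage produced measurable neurological deficits, and that aprepitant at 120 and 360 mg/kg, given one hour afterwards, reduced them over the first three days in male mice. No benefit was demonstrated at 40 mg/kg, making 120 mg/kg the lowest effective dose tested and a sensible choice for follow-up work.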